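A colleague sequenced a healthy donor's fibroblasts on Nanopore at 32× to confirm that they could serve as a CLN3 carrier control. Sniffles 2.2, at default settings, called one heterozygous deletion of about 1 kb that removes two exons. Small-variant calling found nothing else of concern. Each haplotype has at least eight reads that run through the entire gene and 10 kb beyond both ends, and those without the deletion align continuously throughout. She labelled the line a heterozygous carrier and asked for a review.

Most people would first inspect the deletion in the alignments and, if it holds up, accept the carrier label. That is the right course here.

A lone call in a recessive gene is misleading when a larger event on the other allele has gone unreported. Sniffles 2.2 applies a depth filter to events over 50 kb, so uneven coverage can cost it a real deletion, and large gains can also go uncalled. When the second allele is known only from an absence of calls, the genotype has to wait for a wide depth plot and a rerun with relaxed filters.

Here, however, individual reads cross the whole gene on both haplotypes. A chromosome that had lost part or all of CLN3 could not yield continuous alignments from one flank to the other, and an internal duplication would appear as extra sequence or split alignments. The intact copy has been observed directly, so there is no filtered deletion of this gene to recover.

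Finish the ordinary review. First, confirm that the supporting reads map confidently and agree on the junction. Second, check that they belong to one haplotype, as expected for a heterozygous variant. Third, take the breakpoints from those reads and annotate the lost exons against the reference transcript. Fourth, confirm that every exon had adequate coverage for small-variant calling. Finally, record the coordinates, genome build, caller version and read support, noting that spanning reads show the other copy to be intact.

With those routine items in the record, her label stands and the line can be used as a carrier control. Retuning the caller or ordering optical mapping is unnecessary for this decision.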